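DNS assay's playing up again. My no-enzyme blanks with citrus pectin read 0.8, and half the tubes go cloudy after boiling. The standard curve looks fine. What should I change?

I'd switch to polygalacturonic acid at 0.2 to 0.25% final. With a good standard curve, the pectin is the likely cause of both problems. It often contains added sugar, and its methylated chains split in hot alkaline DNS, creating new reducing ends.

- If you need pectin, use less and wash the powder two or three times in 70 to 80% ethanol to remove free sugars. Make it fresh and don't autoclave it.
- Cloudiness is probably precipitated pectate, especially if calcium is present. Use deionised water and leave calcium out unless your enzyme needs it.
- Boil every tube for exactly five minutes, cool, spin at about 12,000 g for five minutes, and read the supernatant at 540 nm.

To find the culprit, run blanks of buffer alone, current pectin, washed pectin and polygalacturonic acid, reading each before and after spinning. A drop on spinning means turbidity, a drop with washing means free sugar, and a drop only with polygalacturonic acid points to alkaline breakdown. Aim for a blank below about 0.2.

If your enzyme needs methylated substrate and the blank stays high, follow viscosity loss instead, or absorbance at 235 nm if it's a lyase.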